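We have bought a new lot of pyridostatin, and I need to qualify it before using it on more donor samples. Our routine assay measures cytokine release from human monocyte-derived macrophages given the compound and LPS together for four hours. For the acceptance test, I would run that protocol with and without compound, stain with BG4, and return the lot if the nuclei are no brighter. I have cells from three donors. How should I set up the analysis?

Base acceptance on wells without LPS, or you may return a perfectly good lot. In mouse macrophages, LPS added alongside or ahead of pyridostatin can cancel the brightening of nuclei, even though the combined treatment still inhibits cytokines.

For each donor, prepare vehicle, compound alone, LPS alone and both together. Keep your routine dose and four-hour exposure, and confirm viability in the combined wells, since LPS can make a tolerated dose toxic. Stain each donor's set in one batch and record BG4 intensity for every nucleus.

Your acceptance value is the mean with compound alone divided by the mean with vehicle alone, worked out donor by donor. If it is consistently greater than one, you have evidence that the lot stabilizes G-quadruplexes. Unchanged staining in the combined wells should not overturn that verdict.

Evidence for this interaction is limited to one mouse line, so human cells may behave differently. The two LPS groups will tell you whether it occurs in yours, but they should play no part in the staining criterion for the lot.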